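Cycloheximide is used to sort genes by whether their induction needs new protein. It stops protein synthesis, so dependent transcripts should stay low. Some lag and then recover, however, probably through stress signalling and loss of repressors, and one late sample puts them in the wrong class.

Fixing cells late after a nuclease cuts their ribosomal DNA also misclassifies. Processing of the broken ends initially depends on cell cycle stage, but the lagging cells draw level, possibly because the breaks persist. Both assays lose an early distinction because the biology keeps running.

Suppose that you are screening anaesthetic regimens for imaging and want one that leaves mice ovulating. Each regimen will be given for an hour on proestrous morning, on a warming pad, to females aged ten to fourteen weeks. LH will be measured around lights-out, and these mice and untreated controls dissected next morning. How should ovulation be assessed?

That dissection is another lone, late observation. Just as the transcripts and cells come to look alike, an ampulla that oocytes have left resembles one that they never reached. You could blame a regimen for blocking ovulation when it had advanced it.

After proestrous stress, some mice with flat evening LH and empty ampullae do have oocytes downstream, apparently shed early, so those two findings cannot prove failure. Suspect this with anaesthesia too. Because the oocytes survive elsewhere, your first check is a wider search, whereas the cell assays need extra time points.

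1. At 16 to 17 hours after the expected LH peak, excise both oviducts with ovary and a stub of uterus.
2. Puncture swollen ampullae and count, confirming cumulus-enclosed oocytes in controls.
3. Tease open the whole oviduct if its ampulla is unswollen or empty.
4. Record number and position, treating downstream oocytes as suggestive of early ovulation.
5. Enter "none detected by collection" only if both complete searches find nothing.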